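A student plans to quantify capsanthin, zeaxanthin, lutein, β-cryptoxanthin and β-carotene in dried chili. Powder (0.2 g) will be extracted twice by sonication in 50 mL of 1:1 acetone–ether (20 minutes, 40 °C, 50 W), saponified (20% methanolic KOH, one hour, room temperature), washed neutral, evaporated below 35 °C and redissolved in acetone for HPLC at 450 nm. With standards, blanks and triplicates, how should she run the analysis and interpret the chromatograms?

Could 40 °C destroy the carotenoids? Appreciable thermal loss generally needs much higher temperatures or many hours, so 40 minutes of mild warming should cost little compared with replicate scatter. She can keep the extraction, working in dim light and, because ether boils near 35 °C, under a condenser in a fume hood.

She should run blanks, five calibration series and the triplicates on a reversed-phase gradient that resolves lutein from zeaxanthin, identifying peaks against the standards. Expect capsanthin early and usually largest, then zeaxanthin and lutein, β-cryptoxanthin, and finally β-carotene. Each content, including pigment released from esters, is the calibrated concentration × final volume × dilution ÷ 0.2 g, reported as mean ± SD.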